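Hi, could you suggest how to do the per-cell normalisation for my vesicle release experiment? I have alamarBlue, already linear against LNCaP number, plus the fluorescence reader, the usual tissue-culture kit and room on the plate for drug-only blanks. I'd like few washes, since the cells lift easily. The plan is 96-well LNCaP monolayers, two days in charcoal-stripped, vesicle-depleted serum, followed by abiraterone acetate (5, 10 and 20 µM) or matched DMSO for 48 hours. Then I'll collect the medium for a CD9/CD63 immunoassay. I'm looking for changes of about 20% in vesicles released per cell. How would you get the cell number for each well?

Your alamarBlue calibration shows that signal follows cell number when the cells are in the same metabolic state. Here you need the signal per cell to stay constant across treatments as well. Abiraterone at 5 to 20 µM can affect androgen receptor signalling and cause more general stress, and LNCaP metabolism is strongly tied to androgen signalling. Stripped serum does not remove that risk, since the drug can act on the cells directly. If resazurin reduction per cell fell by 17%, unchanged vesicle release would appear to rise by 20%, which is the whole effect you want to detect.

Drug-only blanks would catch fluorescence or chemical reduction by the compound, but they contain no cells and cannot reveal a metabolic shift. Matched DMSO covers only the solvent. Trypsinising and counting each well would avoid the bias, but small samples of clumpy LNCaP cells make haemocytometer counts noisy and laborious. Crystal violet needs washes that would remove your cells, and total protein depends on cell size and residual serum.

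DNA content suits your reader and can be measured without washing. It does vary with the cell cycle, but two days of androgen deprivation should already have pushed most cells into G1, limiting the room for a further shift. Reading it after collection also keeps the dye out of the vesicle immunoassay. The cost is one inexpensive reagent, which is less trouble than validating alamarBlue against counts at every dose.

I would use a lysed-well DNA assay such as CyQUANT. At 48 hours, spin the plate gently to retain loose cells, collect the same volume for CD9/CD63 from every well, and carefully remove the remaining medium. Freeze the plate unwashed, thaw it, add dye in lysis buffer and read it against a standard curve of counted LNCaP cells handled the same way. Use your spare wells for cell-free medium and drug blanks taken through those same steps. Then divide each well's background-corrected vesicle signal by its own cell estimate and express the result relative to DMSO.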